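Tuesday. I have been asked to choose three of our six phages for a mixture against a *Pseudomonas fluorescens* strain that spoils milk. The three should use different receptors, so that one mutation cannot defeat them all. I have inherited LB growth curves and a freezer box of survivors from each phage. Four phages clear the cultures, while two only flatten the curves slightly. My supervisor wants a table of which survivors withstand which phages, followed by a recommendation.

I should find a medium in which the two weak phages clear the parent, and reselect their survivors there before building any table. Their receptors may be scarce in LB, in which case the frozen survivors are probably ordinary sensitive cells. Every strain would also look resistant to those two phages, so I could group them wrongly.

I will compare LB with acetate MOPS medium containing calcium and iron, using 10⁵ CFU/mL with and without phage at an MOI of 1. After 24 hours, I will divide each infected curve's area by its control's and look for low ratios with visible clearing. Other labs have had mixed luck with changing medium, so these curves must show me that it helps.

Each phage then keeps its medium for preculture, selection, three streakings, adsorption tests and complementation. The four that clear LB can stay there. Every entry in the table must be scored in a medium where the challenging phage clears a parent control.

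Finally, I need to test killing in milk, since receptor display could change again there.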